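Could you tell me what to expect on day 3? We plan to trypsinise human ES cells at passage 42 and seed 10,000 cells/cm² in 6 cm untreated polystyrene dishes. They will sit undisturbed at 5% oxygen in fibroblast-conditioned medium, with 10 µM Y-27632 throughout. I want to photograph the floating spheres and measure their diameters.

Death after dissociation is the usual fear, but your Y-27632 guards against that. Notice, though, that you are adding a drug for one benefit and leaving it in while you measure something else. An inhibitor acts on all the processes that depend on its target, and if those include how cells hold on to things, it can rearrange the culture.

Here the target is ROCK, which keeps myosin II active and so maintains cell junctions. Blocking it loosens the contacts that a sphere needs. In your medium it also lets cells attach to bare plastic, by an unresolved mechanism. If you searched only the liquid, you could mistake a growing culture for a dead one.

Expect mostly attached, separate cells that go on self-renewing. Focus on the dish floor and look for compact cells with large nuclei, with some small clusters by day 5. This outcome belongs to the combination of sparse seeding, untreated plastic, conditioned medium and sustained inhibitor. If you want floating embryoid bodies, keep the untreated dishes, but use unconditioned medium, omit Y-27632 and seed about ten million cells per 10 cm dish.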